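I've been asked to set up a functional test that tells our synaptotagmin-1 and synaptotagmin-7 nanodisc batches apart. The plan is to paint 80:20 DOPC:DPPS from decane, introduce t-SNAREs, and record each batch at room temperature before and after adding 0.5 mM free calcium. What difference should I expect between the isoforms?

The test hinges on a minor ingredient travelling in a liquid chosen for the major one. If it won't dissolve there, the finished material won't match the recipe.

That is DPPS in decane. I should expect failed membranes, or DPPS-poor ones in which I can't trust the isoforms to separate, and I could misidentify a batch. DOPS would dissolve, but it lets synaptotagmin-1 respond too, which defeats the test.

So I'll suspend 18.9 mg DOPC and 4.5 mg DPPS in 1 mL of water. I'll combine 5 µL with 1 µL of t-SNARE liposomes and vacuum-dry that on the aperture for an hour. Then I'll fill the cup, press buffer through the plug, fill the cis side, and brush on plain decane. With membranes made this way, calcium should lengthen synaptotagmin-7 openings roughly tenfold and leave synaptotagmin-1 openings unchanged.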